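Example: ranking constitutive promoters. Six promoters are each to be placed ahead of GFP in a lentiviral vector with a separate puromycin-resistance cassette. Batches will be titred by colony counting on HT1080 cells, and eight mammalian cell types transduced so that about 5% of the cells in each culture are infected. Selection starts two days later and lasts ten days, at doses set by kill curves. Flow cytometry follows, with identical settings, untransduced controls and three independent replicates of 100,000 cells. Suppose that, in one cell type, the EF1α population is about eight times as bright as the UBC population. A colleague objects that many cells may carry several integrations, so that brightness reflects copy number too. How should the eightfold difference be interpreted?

The difference means that EF1α drives about eight times as much GFP expression as UBC from this vector in this cell type. Multiple integrations are too rare to alter that conclusion.

The reason is the low infection rate. If integrations follow an approximately Poisson distribution, infecting 5% of cells corresponds to a mean of 0.051 integrations per cell. About 4.87% of all cells then carry one copy, and about 0.13% carry two or more. Among infected cells, roughly 97.5% therefore have a single copy, and the average is about 1.03 copies. Puromycin removes the uninfected cells, but it adds no copies to the survivors.

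For copy number to explain the result, EF1α cells would have to average around eight integrations while UBC cells averaged one. Even if a titring error had left 15% of the EF1α culture infected, its infected cells would average only about 1.08 copies, a change of roughly 5% against an eightfold difference. Uneven susceptibility to infection could raise the share of multiple integrations somewhat, but both vectors are being compared in the same cell type at the same infection rate, so they would share that effect.

Selection is also unlikely to enrich those rare cells much. Resistance comes from a separate cassette common to all the constructs, and one copy is normally sufficient at a dose set by a kill curve. Even if cells with two copies survived twice as well, they would make up only about 5% of the population. Integration sites do affect the brightness of individual cells, but those effects average out across the many independent integrations in each pool.

The two populations can be treated as essentially single-copy, and EF1α ranks about eightfold above UBC in this cell type.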